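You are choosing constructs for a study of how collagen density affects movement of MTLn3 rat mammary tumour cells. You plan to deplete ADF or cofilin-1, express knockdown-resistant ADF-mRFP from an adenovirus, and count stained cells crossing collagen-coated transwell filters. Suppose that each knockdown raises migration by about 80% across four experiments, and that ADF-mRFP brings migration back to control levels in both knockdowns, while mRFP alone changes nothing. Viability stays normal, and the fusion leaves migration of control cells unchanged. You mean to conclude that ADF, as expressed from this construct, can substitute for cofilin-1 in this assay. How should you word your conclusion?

What we count is stained cells on the far side of a filter, and that number depends on how many healthy cells are available as well as how they move. A return to control levels could therefore be false comfort if the virus or the fusion made cells sick. Normal viability argues against that, and mRFP alone changing nothing deals with both infection and the fluorescent protein.

We should also ask whether two unrelated effects are cancelling, with knockdown raising migration and extra ADF slowing any cell that receives it. But then we would expect the fusion to slow control cells, and it doesn't. Its effect appears where ADF or cofilin-1 is missing. Reversal of the ADF knockdown shows that the tagged protein works, and an off-target cause for the cofilin-1 phenotype is hard to square with its correction by a close relative that has no effect on controls.

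The adenovirus may well supply more ADF than the cells normally make, and the tag may alter its activity. That would matter if we claimed equal potency, or that endogenous ADF normally covers for cofilin-1, but "as expressed from this construct" claims neither. Likewise, crossing a filter combines adhesion, protrusion and squeezing through pores, so equal counts needn't mean identical actin dynamics. Limiting the statement to this assay already respects that.

With those results across four experiments, we can confidently write: "Adenovirally expressed ADF-mRFP restored migration of both ADF-depleted and cofilin-1-depleted MTLn3 cells to control levels, without affecting viability or control-cell migration, whereas mRFP alone had no effect. Thus ADF, as expressed from this construct, can substitute for cofilin-1 in restraining migration across collagen-coated transwell filters."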